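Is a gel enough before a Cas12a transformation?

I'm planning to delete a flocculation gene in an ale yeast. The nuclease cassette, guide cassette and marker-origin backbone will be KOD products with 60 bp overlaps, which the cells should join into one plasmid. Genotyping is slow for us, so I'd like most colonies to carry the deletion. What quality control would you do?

Most people trust a clean band and an accurate enzyme, but neither shows that a part will assemble. Yeast can grow on selection with the nuclease omitted. Phusion-made Cas9 can assemble badly; for KOD and Cas12a the question is open, so check.

Dilute each purified part and re-amplify with roughly 20-mers matching its extreme ends. Tailed primers would work even without the overlaps. Require a band from a correctly assembled plasmid and none from water. Proceed if every part amplifies. Otherwise, try PrimeSTAR GXL for the plasmid parts first, accepting its lower fidelity, and repeat the check.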